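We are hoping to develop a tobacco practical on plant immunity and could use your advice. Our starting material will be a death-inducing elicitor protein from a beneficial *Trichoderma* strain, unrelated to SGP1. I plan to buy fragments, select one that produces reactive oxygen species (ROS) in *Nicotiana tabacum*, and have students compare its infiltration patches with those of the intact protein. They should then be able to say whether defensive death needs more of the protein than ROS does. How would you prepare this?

Students who see a burst and a healthy patch could wrongly conclude that the fragment lacks residues needed for death. In *Nicotiana benthamiana*, the SNP22 peptide from SGP1 gives just that pattern, yet the same segment kills when carried on His-tagged maltose-binding protein (His-MBP). That is visually judged death within a single family, and whether it carries over to your protein or tobacco remains an open question. Settle it for your materials before writing the answer sheet.

Begin with overlapping 30-mers and the ROS assay. You want active fragments sharing a core that still works when shortened. If none responds, remember that short peptides can overlook an active region.

Next, infiltrate your chosen peptide at 1, 10 and 50 µM. Give the same leaves intact protein and an inactive peptide in the same solvent. Perhaps death simply takes a greater effective dose, so check that your stock is fully dissolved.

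If the peptide patches stay healthy, do the most informative test. Make a His-MBP fusion containing exactly the peptide's residues, and purify empty carrier by the identical procedure. Infiltrate them side by side at 1 µM. If the carrier causes damage, resolve that before interpreting the fusion. If just the fusion kills, students may say that the segment is sufficient when attached to His-MBP, but they cannot claim that it kills unaided.

Then introduce alanine substitutions into peptide and fusion. Look for mostly the same changes to eliminate both responses, and confirm those in the intact protein. Have the worksheet ask for format and readout alongside any minimum length.

Let the outcome determine the class kit. Supply peptides alone if they kill specifically. If neither format kills, check the cloned insert and test a longer piece. If killing requires the fusion, supply it with its carrier control for the death exercise and use the peptide for ROS.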